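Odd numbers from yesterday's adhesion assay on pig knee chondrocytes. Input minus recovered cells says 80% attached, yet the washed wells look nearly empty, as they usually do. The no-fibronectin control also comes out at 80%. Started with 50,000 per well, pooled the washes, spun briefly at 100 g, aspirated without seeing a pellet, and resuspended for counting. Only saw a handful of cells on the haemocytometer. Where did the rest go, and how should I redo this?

Most likely they went into the aspirator. A brief spin at 100 g pellets small chondrocytes poorly, and 50,000 cells make an almost invisible pellet that is easily sucked up. Subtraction then scores every lost cell as attached, which explains why the control matches. Nearly empty wells are expected, since usually only a minority stick during a short fibronectin incubation.

The count is also too sparse to trust. Your 80% implies 10,000 recovered cells, which in 1 mL is only one cell per large haemocytometer square. Sticking to tubes and tips may add a smaller loss, especially in protein-free washes. I'd discard yesterday's percentages.

For the repeat, count the attached cells directly. Coat with 10 µg/mL fibronectin overnight at 4°C, block with 1% heat-denatured BSA for an hour, and include BSA-only controls, all in triplicate. Seed in serum-free medium for 20 minutes at 37°C, then wash gently three times with PBS containing calcium and magnesium. Fix in 4% formaldehyde for 10 minutes, stain with DAPI and count whole wells or five preset fields, scaled to well area. For the 100% reference, let the same input settle in spare wells and count it without washing. Without fluorescence, crystal violet and brightfield counting will do.

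If you also need the unattached cells, collect them into medium with serum and spin at 400 g for 10 minutes in a conical tube. Mark where the pellet should be, pipette off the supernatant and leave about 50 µL. Resuspend in that, measure the volume and count at least 100 cells. Keep the supernatant until the numbers add up.

To confirm the cause, put 50,000 cells straight into each of two tubes at your usual wash volume, and process one the old way and one the new. If the old method gives about 80% "attachment" without any well, you have your answer. If both recover poorly, recount the stock and try BSA-rinsed tubes.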